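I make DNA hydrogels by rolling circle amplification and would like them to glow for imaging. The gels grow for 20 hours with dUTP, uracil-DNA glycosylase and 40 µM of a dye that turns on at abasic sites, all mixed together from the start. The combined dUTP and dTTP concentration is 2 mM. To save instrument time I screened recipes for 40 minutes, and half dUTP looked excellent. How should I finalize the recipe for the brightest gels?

Screen again for the whole growth period, with 1% dUTP as your leading candidate. In this chemistry, uracil-rich mixtures are brighter for roughly the first 100 minutes, but mixtures below about 2% tend to overtake them during prolonged synthesis. A 40-minute screen ends too soon to show that.

Grow gels with dUTP making up 0, 0.5, 1, 2, 10, 50 and 100% of the fixed 2 mM pool. Track fluorescence for 20 hours, subtract the uracil-free gel, and choose by final brightness. Note which traces have stalled and which are still rising. Go lower if the smallest nonzero fraction wins, and confirm the best recipe alongside the adjacent ones.

Potential sites are approximately the dUTP fraction multiplied by the pool consumed. If all 2 mM is incorporated, 2% already matches your 40 µM dye, so extra uracil could add no labels. Treat that as a rough budget.

The evidence for the low optimum is limited, and your gels may differ. Repeat the series if you alter the circle, enzyme, dye or nucleotide level.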